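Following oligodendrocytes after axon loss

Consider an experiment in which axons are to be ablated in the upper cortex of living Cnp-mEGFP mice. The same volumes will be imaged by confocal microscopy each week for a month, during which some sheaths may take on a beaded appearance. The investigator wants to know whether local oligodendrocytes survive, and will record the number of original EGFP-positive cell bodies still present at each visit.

Beaded sheaths require care when their length is measured, because confocal imaging may miss dim membrane between the beads and so exaggerate loss. Here the objects counted are cell bodies, which ordinary confocal imaging shows well. Connections between sheath fragments have no bearing on that count.

Map each cell body at baseline, align later stacks to the same volume, and identify the original cells by position. Keep the usual confocal settings throughout, and report survival as 100 × original cells still present / cells at baseline.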